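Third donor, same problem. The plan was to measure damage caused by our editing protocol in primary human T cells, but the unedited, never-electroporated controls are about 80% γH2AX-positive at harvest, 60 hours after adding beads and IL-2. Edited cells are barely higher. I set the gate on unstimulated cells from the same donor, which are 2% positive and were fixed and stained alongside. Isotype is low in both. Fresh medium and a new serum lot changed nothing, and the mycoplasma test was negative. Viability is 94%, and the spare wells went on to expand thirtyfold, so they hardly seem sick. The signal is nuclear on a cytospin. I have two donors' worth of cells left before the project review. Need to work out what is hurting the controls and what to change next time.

Most likely nothing is hurting your controls. At 60 hours, bead-activated T cells are cycling hard, and activation and DNA replication can make most healthy cells strongly γH2AX-positive. Resting cells are smaller and have much less background, so a gate set on them calls nearly every blast positive. The viability and thirtyfold expansion fit this, so stop changing reagents.

This baseline is not equally high in every lab, so check that cycling explains yours. Before using another donor, restain any leftover fixed cells with DAPI or FxCycle Violet and plot γH2AX against DNA content in singlets. I would expect a general lift in blasts, highest in S and G2/M. Your existing files may also show the signal tracking forward scatter.

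For the next run:

1. Use activated, unelectroporated cells from the same donor and time point as the baseline. Compare median intensity within each cell cycle phase, especially G1, since editing that slows division can lower the replication signal and mask added damage.
2. Pulse with 10 µM EdU for 30 to 60 minutes before fixing to separate early S from G1. Add cleaved caspase-3 to exclude apoptotic cells.
3. Sample about 4, 8, 24 and 72 hours after electroporation. If you are using Cas9 RNP, much of the response may be over by a late harvest.
4. Include pulse-only and non-targeting guide controls, plus activated cells fixed an hour after 2 Gy or 10 to 25 µM etoposide to show that the assay can detect an increase.
5. Count 53BP1 and γH2AX double-positive foci in at least 100 EdU-negative nuclei per condition. A single-target nuclease makes only a few breaks per cell, which flow can easily miss, so your small difference does not yet show that editing is harmless.

Run one donor this way and keep the last for confirmation. If background still hides the effect, remove the beads and compare persistent foci once growth slows, or measure lasting damage with micronuclei or translocation ddPCR. I would only revisit the culture conditions if control G1 cells showed numerous double-positive foci.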